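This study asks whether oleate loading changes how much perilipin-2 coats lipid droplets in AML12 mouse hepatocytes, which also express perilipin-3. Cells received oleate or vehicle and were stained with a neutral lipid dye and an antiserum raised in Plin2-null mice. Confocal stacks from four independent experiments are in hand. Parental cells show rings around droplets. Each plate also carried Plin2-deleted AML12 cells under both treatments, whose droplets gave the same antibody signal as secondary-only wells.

Basis for attribution: Staining can be assigned to the wrong family member when a serum recognizes a paralog, particularly in cells where the target is scarce. Raising the serum in a knockout does not prevent this. Here, the signal falls to background in the same cell line lacking Plin2, under both treatments and with droplets present. We will therefore treat the rings as perilipin-2 and proceed with standard image quantification, without further antibody validation.

1. We will code the files to conceal treatment. Fields will be excluded only for poor focus, saturation or damaged cells, using criteria fixed before decoding.

2. We will subtract the background measured in each plate's secondary-only wells, and compare only images acquired at identical settings.

3. We will segment droplets from the lipid channel, so that antibody brightness does not determine which droplets are counted. One segmentation rule will apply throughout.

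4. We will measure mean antibody intensity in a shell of fixed width around each droplet, together with droplet diameter. Droplets too small to resolve will be tallied separately.

5. The primary outcome will be mean shell intensity per cell. Total droplet-associated signal per cell will be secondary, because it can rise simply through an increase in droplet surface. We will also compare droplets of similar diameter.

6. We will average cells within each treatment and experiment, then calculate the log ratio of oleate to vehicle for each experiment. The mean of these four values and its 95% t interval will be converted back to a fold change. Experiments are the replicates because cells on one plate share their handling.

7. The figure will show every experimental pair and representative parental and deleted cells at the same display range. Conclusions will refer to droplet-associated perilipin-2 in AML12 cells under these conditions.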